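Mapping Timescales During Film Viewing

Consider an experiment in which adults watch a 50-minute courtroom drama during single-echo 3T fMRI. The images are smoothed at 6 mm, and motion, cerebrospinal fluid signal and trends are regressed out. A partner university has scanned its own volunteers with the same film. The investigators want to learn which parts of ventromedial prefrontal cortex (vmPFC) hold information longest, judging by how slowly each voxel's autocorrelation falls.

The slowest voxels may simply be the worst measured. Although white noise would shorten autocorrelation, poor signal near the sinuses appears to behave like slow noise in smoothed data. Signal quality may account for about half the variance in the raw map, so the map needs adjustment and replication.

First calculate each voxel's temporal signal-to-noise ratio (tSNR) by dividing its mean, saved before denoising, by its temporal standard deviation. Fit its autocorrelation over about 100 seconds with a·exp(−bt) + c. The time to reach 0.1 is ln[a/(0.1 − c)]/b. Flag fits with c ≥ 0.1, which never get there.

Plot these times against tSNR. Laboratories disagree about the relationship, so confirm that yours slopes downward. Then regress decay time on tSNR separately at each university, and correlate the two residual maps in a common space.

Agreement indicates reproducible organization beyond tSNR, although artifacts tied to anatomy can also repeat. Give more weight to rankings than to seconds, which can differ twofold between acquisitions.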